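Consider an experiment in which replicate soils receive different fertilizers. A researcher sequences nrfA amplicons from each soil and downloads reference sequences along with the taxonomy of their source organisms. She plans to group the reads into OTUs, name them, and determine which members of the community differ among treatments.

The gene here is nrfA, whose many clades do not follow organismal taxonomy.

**1. What happens if she trains a classifier on the downloaded taxonomy?**

Similar sequences bear names from different phyla, while divergent sequences share names. Bootstrap votes are divided, so many OTUs receive no name below Bacteria.

**2. How should she prepare and use the references?**

She should determine each gene copy's clade from published assignments or a protein tree, keeping environmental clones and padding their missing ranks. She then writes the clade before every rank, giving `CladeX_Bacteria;CladeX_Phylum;` and so on. Votes divided among phyla can now agree on a clade. Starting with a bootstrap cutoff of 50, she reports the clade and deepest supported taxon. Higher assignment rates do not prove accuracy, so she tunes the cutoff on withheld references.

**3. Does the way she forms OTUs matter?**

It can, because greedy clustering may merge distinct variants and mask fertilizer effects. She should begin with OptiClust at 97% and check that tests on the complete table agree across about ten rarefactions.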